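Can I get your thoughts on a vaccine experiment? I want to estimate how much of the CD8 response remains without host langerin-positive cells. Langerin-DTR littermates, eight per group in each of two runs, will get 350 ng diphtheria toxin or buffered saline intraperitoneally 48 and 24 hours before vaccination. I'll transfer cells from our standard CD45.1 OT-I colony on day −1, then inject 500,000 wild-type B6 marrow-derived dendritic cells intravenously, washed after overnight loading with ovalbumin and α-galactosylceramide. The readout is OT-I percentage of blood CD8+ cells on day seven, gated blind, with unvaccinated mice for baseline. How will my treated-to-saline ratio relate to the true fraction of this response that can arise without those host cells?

Let's put the two arms side by side and ask what differs besides the langerin-positive cells. The first candidate is the toxin itself. If it harmed the vaccine or the OT-I cells, we would underestimate the response that remains. But neither population carries the engineered receptor, and ordinary mouse cells are orders of magnitude less sensitive than cells that do. The OT-I cells overlap with the second dose and the vaccine arrives a day later, yet 350 ng should do little to either. Any inflammation from depletion should also be small beside the α-galactosylceramide stimulus in both arms.

Next we ask whether the depleted cells stay away long enough. Two doses should remove most of the relevant splenic population, which then returns over several days to a week. Most antigen handover and priming should occur in the first couple of days, while numbers are still low. Survivors and returning cells could nudge our ratio upward, but a large error would need substantial recovery while vaccine antigen was still plentiful. Direct presentation by the injected B6 cells is no error at all, since it belongs to the response we want to measure.

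Then we check what cancels in the division. Background does not, so we subtract the unvaccinated value from both arms. OT-I cells also contribute to their own denominator, which compresses large responses. For illustration, 5% against 10% gives 0.50, whereas OT-I relative to other CD8 cells gives 0.47. That only becomes important at frequencies of several tens of percent, and we can remove it by using p/(100 − p) from the same data.

So we should expect the baseline-subtracted treated-to-saline ratio, calculated within each run, to be a reasonable estimate of the fraction of this day-seven OT-I response that can arise without host langerin-positive cells. Any remaining bias is likely to be modest and upward.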